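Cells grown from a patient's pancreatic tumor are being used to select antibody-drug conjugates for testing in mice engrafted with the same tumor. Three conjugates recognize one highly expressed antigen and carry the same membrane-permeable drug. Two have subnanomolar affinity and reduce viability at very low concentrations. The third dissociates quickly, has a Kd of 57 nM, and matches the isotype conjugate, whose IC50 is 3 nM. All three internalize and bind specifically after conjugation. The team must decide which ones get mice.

**Does matching the isotype disqualify the third conjugate?**

No. At 3 nM, its occupancy is C/(C + Kd) = 3/60, or 5%. Background killing arrives before it engages much antigen.

**Why might it even win in mice?**

Tight binders tend to stall near vessels and clear faster through their target. A weaker binder may penetrate farther and last longer.

**How should the team choose?**

They should advance all three on binding and internalization, include the isotype, and reduce matched doses threefold until responses diverge. Following regrowth for six to seven weeks reveals which gives durable control.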